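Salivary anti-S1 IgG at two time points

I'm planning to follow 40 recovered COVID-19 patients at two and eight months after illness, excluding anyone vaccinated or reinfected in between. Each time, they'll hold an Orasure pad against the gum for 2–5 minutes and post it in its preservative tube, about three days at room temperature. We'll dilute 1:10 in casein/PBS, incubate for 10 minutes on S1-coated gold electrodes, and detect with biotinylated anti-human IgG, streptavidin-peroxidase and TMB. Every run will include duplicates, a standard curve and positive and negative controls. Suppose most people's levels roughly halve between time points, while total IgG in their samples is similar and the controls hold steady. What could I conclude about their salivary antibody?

I'm looking for something that could halve the reading at eight months relative to two without the antibody changing. Each person is their own comparison, so a constant proportional loss would cancel.

I'll begin with the pad, preservative and post. The pad draws IgG-rich fluid from the gum margin, and its yield can vary with placement and collection time. It may also retain some protein, and three warm days could allow some degradation. But the device is designed to preserve antibodies in transit, and both samples get the same treatment. To mimic this result, the later samples would have to lose half their anti-S1 activity while keeping their total IgG. The similar totals argue strongly against poorer collection or general decay.

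Next I wonder about the chemistry at the electrode. Preservative detergent or antimicrobial could disturb the coating or inhibit peroxidase, and casein can carry a little biotin that competes for streptavidin. However, the sample is diluted tenfold and comes before the detection reagents, so ordinary washing removes most of it. Any remaining effect applies at both visits, and the steady controls argue against a twofold drift in the electrodes, conjugate or TMB.

Then there's the ten-minute incubation, which probably stops short of equilibrium, so the signal reflects binding quality as well as concentration. Antibodies mature over these months, but that would tend to improve capture and slightly understate a decline, so it wouldn't create one.

Provided the values come from the working range of the standard curve, I'd conclude that S1-binding IgG in these patients' oral fluid really fell by about half between two and eight months, both in measured level and relative to total IgG. That fits ordinary waning, probably mirroring the blood, which supplies most of this IgG. It doesn't establish what happened to secretory IgA, immune memory or protection.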